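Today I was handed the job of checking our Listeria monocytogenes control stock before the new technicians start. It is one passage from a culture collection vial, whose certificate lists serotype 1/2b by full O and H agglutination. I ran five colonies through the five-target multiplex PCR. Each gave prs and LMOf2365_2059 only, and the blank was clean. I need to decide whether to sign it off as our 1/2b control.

When would these two bands mislead me? In an unknown isolate, especially from water, they could also come from a 4b clone lacking LMOf2365_1900, or a 1/2a strain that lost lmo0737 and gained LMOf2365_2059. I would then need sequence-based relatedness or full serology. But this strain's antigens have already been determined: the O result excludes 4b, and the H result excludes 1/2a. I am only checking that a known strain gives its expected pattern, and it does. I will record the bands, cite the certificate and sign off the stock as 1/2b.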